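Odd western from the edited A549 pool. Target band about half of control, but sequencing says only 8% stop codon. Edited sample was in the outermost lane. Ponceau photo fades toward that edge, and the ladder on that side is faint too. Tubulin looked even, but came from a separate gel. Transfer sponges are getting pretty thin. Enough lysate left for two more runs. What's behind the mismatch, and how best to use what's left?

My best bet is poor transfer at the edge of the gel. The Ponceau and ladder both fade there, and thin sponges give just that sort of uneven contact. An 8% stop codon frequency should by itself cost you roughly 8% of the protein at most, which a western won't reliably resolve. Tubulin from another gel tells you the lysates were matched, but nothing about this transfer.

Here is how I'd proceed:

1. Use the existing blot first. Normalize the target to each lane's Ponceau signal, or reprobe that membrane for tubulin. If the difference shrinks substantially, you have your likely answer without spending lysate.
2. Replace the sponges and test the transfer with any expendable lysate loaded equally across a gel. Use fresh buffer, roll out bubbles, make sure the stack is snug, and check that Ponceau is even from edge to edge.
3. Spend one run on the comparison. Load control and edited samples in alternating central lanes, in duplicate if volume allows, with 10 to 20 µg each. Include a half load of control to show what a real 50% drop looks like. Image total protein on that membrane before blocking, and keep exposures below saturation.
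4. Hold the last aliquot at −80 °C until you've seen the result. If the Ponceau is patchy, don't probe it, and fix the transfer before trying again.

I expect the bands to look about equal. If the drop survives an even transfer, check the sequencing for indels, since frameshifts also remove protein and won't be counted as the intended stop. This is especially worth doing if you used a second nicking guide, and you can check the existing reads today. Also confirm that the DNA and lysate came from the same passage and that the control had the same delivery and selection. If you harvested within days of transfection, the targeted editor may itself have lowered the protein somewhat without editing, so check a later passage once it's gone.

If editing really is only 8%, enrich the pool or isolate clones before trying to show protein loss.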